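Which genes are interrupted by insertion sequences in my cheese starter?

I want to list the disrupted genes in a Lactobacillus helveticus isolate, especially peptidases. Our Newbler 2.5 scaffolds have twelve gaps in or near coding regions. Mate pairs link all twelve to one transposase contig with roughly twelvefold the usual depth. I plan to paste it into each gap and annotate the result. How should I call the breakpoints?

First rebuild each junction: align the transposase contig locally to both flanks, accept high-identity, correctly oriented overlaps despite a mismatching tip, and replace that tip with the unique flank's sequence. Count overlapping bases once.

Newbler contigs can overlap, and a collapsed repeat can end in DNA from just one of its sites. Pasting could therefore create false duplications and put one gene's fragment at eleven other sites, whereas demanding complete agreement would lose real insertions. Remap pairs to check the joins, then annotate and read off where each gene meets the element.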